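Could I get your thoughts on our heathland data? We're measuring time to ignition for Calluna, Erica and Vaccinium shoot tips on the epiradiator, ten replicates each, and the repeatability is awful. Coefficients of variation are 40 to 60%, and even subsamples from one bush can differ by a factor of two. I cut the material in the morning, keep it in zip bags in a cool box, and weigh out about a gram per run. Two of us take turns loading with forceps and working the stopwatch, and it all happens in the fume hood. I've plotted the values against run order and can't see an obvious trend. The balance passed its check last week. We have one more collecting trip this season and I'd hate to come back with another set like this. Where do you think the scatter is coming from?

My best bet is that each gram meets the heat differently. Radiant flux falls quickly with distance, and springy shoots never land the same way twice. In order, I would check these:

1. Loading may vary. Cut tips to one length, weigh 1.00 ± 0.05 g, and arrange them beforehand in a wire mesh holder that goes into a fixed position.
2. Hood draught can cool the sample and sweep away the gases. Fit a three-sided shield and fix the sash height. Use a pilot flame clamped about 4 cm above the disc, since unpiloted ignition is erratic.
3. You two may load and time differently. Split the existing data by operator, then film runs and time from contact to first sustained flame.
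4. Shoots differ in moisture and woodiness. Take only current growth, without flowers or surface water, and dry a subsample from each bag.
5. The disc may not recover between runs, which needn't produce a trend. Wait for the same temperature each time.

Before the trip, run ten identical filter paper pieces with your present method and ten with the shield and pilot. Scatter in the paper implicates the apparatus or timing. If it is tight, compare loose and arranged shoots.

Collect extra material too. If fresh shoots stay noisy, average three runs per bush and test an oven-dried set as a fallback.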